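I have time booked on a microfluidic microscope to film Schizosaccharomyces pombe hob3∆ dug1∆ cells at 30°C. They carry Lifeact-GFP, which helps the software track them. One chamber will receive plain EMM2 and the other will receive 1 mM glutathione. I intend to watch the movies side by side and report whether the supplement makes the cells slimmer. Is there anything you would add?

A quick viewing could wrongly suggest that glutathione does nothing. In liquid culture, this tagged strain shows no visible change, yet its untagged counterpart narrows to roughly wild-type width. The reporter may hide the response, or the eye may miss it, and your chambers could pose the same problem.

Add untagged wild type, hob3∆ and hob3∆ dug1∆, each with treated and untreated chambers, because narrowing requires the deletion and the deletion also helps by itself. Measure width at the septum and subtract treated from untreated. Base your report on those untagged measurements.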